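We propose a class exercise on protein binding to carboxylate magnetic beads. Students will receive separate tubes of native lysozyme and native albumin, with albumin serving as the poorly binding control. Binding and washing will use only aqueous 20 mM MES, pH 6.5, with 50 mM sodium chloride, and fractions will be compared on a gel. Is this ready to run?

You are predicting capture from charge, which can fail when a procedure changes a molecule's physical state. In SP3 cleanup, these same beads take up over 90% of albumin from pH 6.0 MES containing SDS and Triton X-100, probably because added ethanol aggregates the unfolded protein.

That route needs something to drive protein out of solution, and your tubes contain neither organic solvent nor denaturant. The beads will act as an ordinary weak cation exchanger. Lysozyme is positive at this pH and should bind, while albumin is negative and should remain largely in the supernatant. The control is well chosen, so run the exercise as written.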